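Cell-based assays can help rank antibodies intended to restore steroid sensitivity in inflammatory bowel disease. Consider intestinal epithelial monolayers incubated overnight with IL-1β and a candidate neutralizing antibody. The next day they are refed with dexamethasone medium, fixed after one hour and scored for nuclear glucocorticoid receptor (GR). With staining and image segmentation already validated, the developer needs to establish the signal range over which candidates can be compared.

The usable range is the gap between steroid alone and steroid with unopposed cytokine. That gap can depend heavily on the refeeding medium. IL-1β appears to suppress nuclear GR when cells have had prolonged exposure and are still receiving the signal. In lung epithelium, expect about seven tenths of the normal signal under those conditions, but close to the full signal if cytokine is omitted from either phase. Refeeding with steroid alone may therefore make an inactive antibody appear to give complete protection.

Evidence for this behavior is confined to a narrow set of conditions, so qualify the intestinal assay as follows.

**Specify both media.** Record what is present before and during the challenge, including in any protocol used to predict the range. An estimate from continuous exposure applies only if cytokine is also supplied at refeeding.

**Compare schedules without antibody.** Give steroid to monolayers that receive cytokine in neither phase, the first only, the second only, or both. Refeed all alike, and include vehicle and cytokine-only wells.

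**Calculate the effects.** Scale each nuclear intensity so that steroid alone equals 100. Over independent runs, estimate (both − first only) − (second only − neither). Negative values indicate inhibition beyond the sum of the separate exposures.

**Establish what has changed.** Report nuclear, cytoplasmic and total GR, since less receptor and altered transport can each dim the nucleus. Confirm the deficit by immunoblotting cell fractions, titrating IL-1β and blocking with 1 µg/mL IL-1 receptor antagonist. Examine a gene panel such as FKBP51, TTP, IRF8, GILZ and DUSP1, because targets need not all be affected.

**Test any required wash.** Vary the delay from wash to steroid, always beside a continuous arm that shows inhibition. A nonsignificant difference may still conceal a small effect.

If continuous exposure gives a reliable gap, rank the candidates with cytokine and antibody present in both phases.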